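Feed a maize leaf carbon-13 dioxide, and some of its malate is labelled within seconds. Wait an hour and much more is labelled, probably because unrelated pools have joined in. Call all of that photosynthetic, and you overestimate.

Acid in a gut bacterial culture is also a mixture. Part is made by microbes, and part can come in with the digested food, which a water control never received. Both figures lump a target together with something else.

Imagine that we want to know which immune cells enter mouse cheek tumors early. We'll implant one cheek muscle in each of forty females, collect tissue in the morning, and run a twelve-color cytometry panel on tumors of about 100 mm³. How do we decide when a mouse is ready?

Reach for calipers and you lump again, with ordinary cheek supplying what the slow pools and the food supplied. You'll overestimate the smallest tumors most, collect too soon, and perhaps describe the immune cells of muscle as an early tumor response.

Remember that calipers can read about 100 mm³ on a mouse cheek holding almost no tumor, even with two blinded readings. The leaf can be sorted out by timing, but here we need anatomy. Scan by CT, let software subtract the mirror image of the healthy side, and collect at an imaged size safely above the detection floor. Lacking a scanner, assign mice randomly to fixed collection days and report the results by day.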